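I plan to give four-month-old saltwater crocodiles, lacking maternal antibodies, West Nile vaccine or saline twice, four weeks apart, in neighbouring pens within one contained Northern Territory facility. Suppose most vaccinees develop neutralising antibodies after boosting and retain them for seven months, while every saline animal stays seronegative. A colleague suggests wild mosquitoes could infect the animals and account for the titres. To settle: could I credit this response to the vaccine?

The saline animals are the deciding detail, because they act as sentinels for natural infection. Kunjin, the local West Nile strain, circulates in Northern Territory mosquitoes and infects farmed crocodiles, so the colleague's suggestion is biologically reasonable. Related flaviviruses could also raise cross-reacting antibodies.

For that to explain these titres, however, mosquitoes would have to enter a contained facility, infect most vaccinees around the time of boosting, and miss every control in the neighbouring pens for seven months. Even a single introduction followed by spread through pen water would have to strike only the vaccinated animals and happen to match the dosing schedule. That is a very unlikely set of coincidences. Maternal antibody is also excluded, since the animals started without it.

Yes, the response can be credited to the vaccine. Two doses four weeks apart induced neutralising antibodies in most animals, and these lasted at least seven months. Report the proportion seroconverting and the titres over time, with the consistently negative controls as the evidence against background exposure.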